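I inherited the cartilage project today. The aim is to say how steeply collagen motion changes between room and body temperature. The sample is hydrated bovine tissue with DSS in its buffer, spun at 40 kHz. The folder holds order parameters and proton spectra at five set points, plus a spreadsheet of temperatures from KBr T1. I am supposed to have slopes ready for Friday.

My slopes will only be as good as the temperature span, and that rests on one thermometer at the insensitive end of its range. T1 can stretch a span by half, which would cost me a third of each slope. Would agreement with the dial reassure me? No, because the sample's offset can change along the series.

So I need something independent, and I have water and DSS. I'll calculate T ≈ 96.9(7.83 − δ), in kelvin from ppm, at every point. If hydroxyl signals obscure the water, I'll calibrate with sealed methanol instead.

I'll also rerun KBr with the same speed and flows, taking both T1 and shift, since they can differ by around 10 K. The shift needs drift correction and a known slow-spinning anchor, and then T = T_ref − (δ − δ_ref)/0.025.

I'll inspect absolute readings first and spans second. If either backs the water span to 1–2 K, I'll use water and record the discrepancies. If nothing agrees, Friday's answer is a range. Other groups' findings are mixed, so I won't condemn the spreadsheet before checking.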